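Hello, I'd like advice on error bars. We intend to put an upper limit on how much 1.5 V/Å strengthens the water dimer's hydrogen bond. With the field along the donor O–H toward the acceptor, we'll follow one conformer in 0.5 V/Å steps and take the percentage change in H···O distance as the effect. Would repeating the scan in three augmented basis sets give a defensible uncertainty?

Your limit would be measured on one property and claimed for another. That works only if the first responds whenever the second does. When a treatment uncouples them, repeats can agree beautifully, and their agreement just lends confidence to the wrong claim.

A field uncouples contact length from binding in this dimer. By 1.5 V/Å it has polarized the donor and pulled electron density between the molecules, clearly strengthening the bond, yet the distance remains on a plateau. You would probably get three small changes and publish a limit below the true effect.

Put the estimate and its uncertainty on the binding energy itself. At each step, optimize the monomers in that field with their dipoles aligned, then calculate D as their total energy less the dimer's. Run CCSD(T) in triple- and quadruple-zeta bases and extrapolate the correlation energy with (64E₄ − 27E₃)/37. Show the donor stretch's red shift as qualitative backing, without pooling it into the estimate, since at 0.5 V/Å it points to strengthening while D dips slightly. Quote D(1.5) − D(0) as your effect, and use the gap between its quadruple-zeta and extrapolated values as a rough basis-set uncertainty.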